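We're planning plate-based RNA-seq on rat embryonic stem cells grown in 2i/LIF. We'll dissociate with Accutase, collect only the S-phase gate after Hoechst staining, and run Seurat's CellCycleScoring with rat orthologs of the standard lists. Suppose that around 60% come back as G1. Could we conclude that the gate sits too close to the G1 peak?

Best answer: You would be judging a direct measurement by a classifier built on different material, and relying on its leftover category. Such a category collects everything the classifier fails to recognize, so it can swell simply because the markers don't suit the sample.

Your direct measurement is DNA content, the markers are from human tumors, and the leftover category is G1, given to any cell with negative S and G2/M scores. You could therefore condemn a sound gate, move it upward, and lose early S.

In mouse embryonic stem cells verified as S-phase and scored alone, G1 calls can be the majority, although zero-centered scores would suggest about a quarter. The scarce S and G2/M calls pick out early and late S. A species or cell-type mismatch is probably responsible. For rat cells this is only a suspicion, but it means that your 60% wouldn't establish a bad sort.

To settle it, sequence DNA as well as RNA from the same cells, including G1 controls. Count DNA reads in 40–80 kb bins, correct against the controls, and call replicated bins with a two-state hidden Markov model. Cells that are 10–90% replicated are in S whatever their label. For staging, derive markers against those percentages, since lists carry over poorly between cell systems. If paired sequencing is out of reach, record each cell's Hoechst intensity and trust it over the default call.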